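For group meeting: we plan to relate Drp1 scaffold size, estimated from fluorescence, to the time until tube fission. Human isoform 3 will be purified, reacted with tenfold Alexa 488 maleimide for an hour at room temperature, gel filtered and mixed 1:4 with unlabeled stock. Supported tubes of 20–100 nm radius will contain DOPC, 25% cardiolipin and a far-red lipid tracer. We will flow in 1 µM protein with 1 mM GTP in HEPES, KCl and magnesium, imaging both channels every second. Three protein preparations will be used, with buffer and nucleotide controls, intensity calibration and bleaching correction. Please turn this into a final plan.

We will see only the labeled Drp1, while fission will reflect all of it. Converting brightness to size therefore assumes that labeled and unlabeled molecules join scaffolds equally well. Yet only the labeled portion has spent an hour at room temperature with excess maleimide, which can modify several native cysteines and could impair assembly or GTP hydrolysis. We do not know that it will, since results with labeled Drp1 differ between labs, but gel filtration would not remove soluble, damaged protein.

Does mixing 1:4 protect us? It could just as easily hide the problem. The unlabeled majority might cut tubes normally while largely excluding the labeled protein, making scaffolds look too small. Alternatively, modified subunits might enter and slow fission. Three preparations would repeat the same bias, and intensity calibration counts dyes without telling us how many dark subunits accompany them. Buffer and nucleotide controls would miss it too.

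Bleaching is already covered, and one-second frames should suffice if scaffolds persist for many seconds before cutting. Tube radius matters more, since wider tubes need more protein per turn and probably resist fission. Scaffolds that wait longer also have longer to grow, so their final brightness could correlate with delay for a trivial reason.

We will keep the imaging conditions, but first compare unlabeled protein with 1:9 and 1:4 mixtures, all at 1 µM total with GTP, on tubes of similar radius. Fission times read from the lipid channel should agree, and scaffold brightness at matched age should roughly double between mixtures. Because uniform exclusion could pass that test, the series will include labeled stock alone. If it binds or cuts poorly, we will reduce the dye excess and reaction time and retest. In the main dataset, we will relate each scaffold's current size to its chance of cutting, accounting for starting radius and retaining uncut scaffolds as censored observations.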